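A response at its limit says little about how much drives it. Chemical modification of an ion channel's pore can slow only slightly when most of the active reagent is removed, probably because a slow movement of the protein sets the pace.

Similarly, hybrid male flies carrying a piece of another species' chromosome can keep refusing that species' females despite an altered preference, probably because overlapping cues still suffice. The mechanisms differ, but both readouts conceal change.

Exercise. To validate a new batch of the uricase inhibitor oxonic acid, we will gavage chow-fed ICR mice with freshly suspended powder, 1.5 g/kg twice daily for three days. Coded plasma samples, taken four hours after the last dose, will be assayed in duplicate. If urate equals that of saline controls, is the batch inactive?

Solution. The test infers activity from a distant outcome, which may hold steady until very little activity remains. Leftover uricase, like leftover reagent or the remaining courtship cues, is probably sufficient. Good inhibitor can therefore give this result, and a sound batch could be discarded.

Findings vary by laboratory, so first establish a responsive regimen with a trusted batch. Try 1.5 g/kg of the precursor inosine with each dose, anticipating only about 120 µM. Include saline and each compound alone, and sample at one, two, four and eight hours. Oral inhibitor alone, 250 mg/kg daily for a week, can also raise urate in Kunming mice, though with kidney injury. Compare batches only where the trusted one produces a rise.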